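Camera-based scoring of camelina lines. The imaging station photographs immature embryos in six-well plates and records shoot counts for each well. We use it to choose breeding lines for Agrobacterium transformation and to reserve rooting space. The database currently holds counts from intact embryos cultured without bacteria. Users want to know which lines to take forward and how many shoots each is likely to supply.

These counts arise because intact, uninoculated embryos are the easiest to plate and photograph. They are often read as each line's best performance. However, inoculation can more than double the yield of pricked embryos while adding nothing to intact ones, so the database could understate a line's yield about fivefold.

1. Excise embryos 1.2–1.6 mm long, 12–14 days after pollination, and pre-culture for three days. Matching stages keeps lines comparable.
2. Give every line a pricked and inoculated group, because this is the yield on which the decision rests. Add untreated, pricked-only, inoculated-only, and pricked, mock-inoculated groups as material permits. Use at least three plates per group, with 20 embryos spread over each plate.
3. For pricked groups, pierce the hypocotyl three to five times with a 0.3 mm needle just before inoculation, as in production.
4. Inoculate at OD600 0.3–0.6 with 150 µM acetosyringone. Hold a 450 mbar vacuum for three minutes, release slowly, wait twelve minutes, and blot. Omit only the bacteria for the mock, which reveals effects of liquid and handling.
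5. Co-cultivate in the dark at 21°C for 48 hours. Allow four weeks for initiation, two for elongation, and four for rooting. Use 150 mg/L Timentin for all groups during these stages and no hygromycin, so that selection does not mask capacity.
6. Record adventitious shoots per starting embryo, with plates as replicates. Check crowded wells by eye, since overlapping shoots can be undercounted.
7. Compare the gain from inoculation with and without pricking. Evidence for stimulation is narrow, and some lines may lose shoots, so never correct old records with a fixed factor.
8. Rank lines by combined-treatment yield and multiply that yield by planned embryo number to reserve space. Recount at elongation before pouring rooting medium.
9. Measure transgenic output separately under selection, with PCR on every plant, because shoot images cannot establish transformation.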